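A neuroscientist tagging pain-activated neurons in mice would naturally assume that a saline injection activates few of them. But handling and the needle excite the same brain region, so early tagging raises control counts and narrows the contrast with a painful injection.

Similarly, pharmacologists inject a poorly absorbed antibiotic to spare rats' gut bacteria, for comparison with oral dosing. Yet injected vancomycin lowers microbial metabolites too, possibly by reaching the gut in bile. Both controls deliver part of the treatment's effect, which subtraction then erases.

Exercise.

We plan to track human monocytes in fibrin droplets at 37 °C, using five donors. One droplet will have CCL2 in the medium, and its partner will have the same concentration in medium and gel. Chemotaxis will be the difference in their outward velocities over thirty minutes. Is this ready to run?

Solution. Not yet. Like the saline and the injected antibiotic, the partner droplet is an intervention serving as the only baseline. Neutrophils in equally dosed collagen can drift outward, perhaps because the gel adsorbs attractant. Whether monocytes in fibrin do so needs checking, but if they do, chemotaxis will be underestimated.

Equal dosing cannot be assumed to remove direction. Add droplets without CCL2 and droplets with CCL2 in the gel only. Measure chemotaxis against the first, whose outward velocity should be near zero, and look for inward movement in the second. Use the equally dosed droplet to estimate the rise in speed, and report its drift separately.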